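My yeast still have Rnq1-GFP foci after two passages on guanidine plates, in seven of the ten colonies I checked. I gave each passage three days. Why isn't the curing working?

Most likely it is working but hasn't finished, assuming your three clear colonies show diffuse fluorescence. Guanidine cures by letting division dilute out prion seeds, so six days may be too few generations if growth was slow or you transferred from a heavy streak.

If colonies were small, check the temperature, since growth on guanidine can be poor in the cool. Streak thinly on fresh 3 mM plates at 30°C, if the strain allows, and wait for isolated 2 mm colonies. If they were already large, remake the stock and try 5 mM. Finish with a streak on drug-free medium, because colonies on guanidine can be mixed.

The other possibility is misleading foci, since strongly overexpressed Rnq1-GFP can aggregate without [PIN+]. The quickest check is to image a known [pin-] or hsp104 deletion strain with the same reporter. If that has foci too, use log-phase cells and less expression, such as two to four hours with 25 to 50 µM copper for a CUP1 construct. Keep the reporter uninduced during curing.

You may already have what you need, though. Restreak the three negatives without guanidine, rescore about 100 fluorescent cells each, and check growth on glycerol to exclude petites. If foci return and another passage fails, use transient expression of dominant-negative Hsp104.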